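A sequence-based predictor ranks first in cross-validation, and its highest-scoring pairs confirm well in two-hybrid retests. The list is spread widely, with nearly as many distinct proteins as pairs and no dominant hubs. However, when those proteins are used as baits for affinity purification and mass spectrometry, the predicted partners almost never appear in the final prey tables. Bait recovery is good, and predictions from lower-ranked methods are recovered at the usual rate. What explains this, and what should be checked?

The top predictions are most likely homodimers. Proteins bind themselves far more often than they bind a random partner, so favouring self-pairs pays off in cross-validation. A list of self-pairs has about one distinct protein per pair and can confirm well by two-hybrid, but in affinity purification the partner's peptides are assigned to the bait, which is usually removed from the prey table.

Count the pairs with identical members after mapping to gene level. If they dominate, repeat the cross-validation for all methods with self-pairs removed from both candidates and held-out positives, and compare recovery using only heteromeric predictions, since the predictor may lose its lead. To verify self-association, co-express two differently tagged copies and co-immunoprecipitate, or measure the purified protein's mass by SEC-MALS.

If the members differ, check whether they are close paralogues, whose shared peptides can be merged into the bait's protein group. Inspect the unfiltered results for peptides unique to the partner, and use targeted MS or a separately tagged partner where these are scarce. The same files will show whether partners were detected but discarded by contaminant filtering.

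If the partners are unrelated and absent even from the raw identifications, check that they are expressed in the cells and compartment used. For those that are, weak binding lost during washing is plausible, and crosslinking or proximity labelling is the next step. These explanations are less likely, given that the other methods' predictions are recovered normally.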